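A hasty reader, seeing the same neural network layer best match a hearing area of the brain in separate groups of listeners, would call the match settled. But a method that reweights the network's features can favour one layer, while a method that takes them as they come favours another. Each answer replicates well.

A result can thus be highly repeatable and still belong partly to the procedure that produced it.

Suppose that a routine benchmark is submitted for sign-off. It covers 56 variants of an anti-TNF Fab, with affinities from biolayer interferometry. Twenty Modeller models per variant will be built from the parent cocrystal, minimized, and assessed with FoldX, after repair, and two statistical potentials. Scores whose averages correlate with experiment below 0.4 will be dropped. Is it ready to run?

The plan replicates generously within one procedure, which leaves dependence on that procedure invisible. Adding models is like adding listeners, while the builder, like the matching method, goes unexamined. A useful score could miss the cutoff because of the structures it was given.

The plan needs amending, since each correlation describes a builder and a score together. FoldX can do about twice as well on Rosetta models as on Modeller models, even after minimization, repair and averaging. The evidence is narrow and the cause unproven, so the gain may differ here. Unlike the imagers, we can select a method against known answers.

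1. Reserve some variants for confirmation.
2. Build about twenty models per variant, including the parent, in both Modeller and Rosetta, with identical template and minimization.
3. Run every score on both ensembles, with its own preparation, and correlate the averages with ΔG = RT ln Kd.
4. Compare builder–score pairs by bootstrapping over variants, dropping a score only if it fails with both builders.
5. Confirm the best pair on the reserved variants.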